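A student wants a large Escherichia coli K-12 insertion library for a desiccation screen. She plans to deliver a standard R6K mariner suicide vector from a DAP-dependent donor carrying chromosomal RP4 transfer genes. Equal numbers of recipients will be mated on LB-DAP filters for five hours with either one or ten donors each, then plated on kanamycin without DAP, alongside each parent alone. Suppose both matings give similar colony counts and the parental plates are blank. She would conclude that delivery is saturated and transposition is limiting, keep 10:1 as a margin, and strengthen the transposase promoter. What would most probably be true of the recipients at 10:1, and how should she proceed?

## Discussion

Similar colony counts imply saturation only if the two matings end with similar numbers of living recipients. They begin with equal numbers, but the colony yield depends on both the surviving population and the fraction carrying an insertion.

Blank parental plates make donor escape and spontaneous kanamycin resistance unlikely. The R6K vector cannot replicate in ordinary K-12 without pir, so most colonies should be insertions. Neither point says anything about recipient survival, because the recipient-only control never meets a donor and is killed on kanamycin anyway.

At 10:1, recipients spend five hours surrounded by donors that DAP keeps fully active. Those donors compete for nutrients, leaving recipients fewer divisions. Repeated conjugative attack can also damage or kill recipients. A cell receiving a complete RP4 plasmid gains entry exclusion, which limits further transfer, but the suicide vector supplies no such protection, so even successful recipients remain exposed. Some donors with chromosomal RP4 also carry Mu, which could add to the losses, though that depends on the strain. More delivery per recipient could thus be cancelled by fewer recipients, giving a plateau with no transposition limit. A stronger promoter would not repair that loss.

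Most probably, the 10:1 filter holds substantially fewer viable recipients, with insertions in a larger fraction of the survivors. This is a reasonably strong expectation, although the shares due to killing and competition are uncertain. The donor excess should not be treated as a harmless margin, particularly as it could deplete envelope and stress mutants relevant to desiccation.

She should leave the promoter alone and repeat both matings beside a recipient-only filter, counting recipients at the start and end on LB without DAP or kanamycin, alongside the selected colonies. Unless recipient recovery proves equal at both ratios, she should build the library at 1:1 and increase its size with more independent filters.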